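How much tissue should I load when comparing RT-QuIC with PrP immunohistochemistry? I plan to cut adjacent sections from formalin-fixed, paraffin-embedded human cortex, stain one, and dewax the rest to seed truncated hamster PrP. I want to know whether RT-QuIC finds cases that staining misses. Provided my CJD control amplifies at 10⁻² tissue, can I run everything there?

Best answer: Your extra cases could be false. In at least one assay of dewaxed human brain, cases amplify at 10⁻² to 10⁻³, but so do some prion-negative samples.

Exclude carry-over first, since it is a possible cause. Deface each block with a new blade, take sections with another, and recut suspect samples likewise. Then titrate known positives and dozens of matched negatives. Try 10⁻⁴ first, although it misses some weak cases. Compare against staining at whichever dilution separates those controls best, and recut every reactive, stain-negative block before counting it.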